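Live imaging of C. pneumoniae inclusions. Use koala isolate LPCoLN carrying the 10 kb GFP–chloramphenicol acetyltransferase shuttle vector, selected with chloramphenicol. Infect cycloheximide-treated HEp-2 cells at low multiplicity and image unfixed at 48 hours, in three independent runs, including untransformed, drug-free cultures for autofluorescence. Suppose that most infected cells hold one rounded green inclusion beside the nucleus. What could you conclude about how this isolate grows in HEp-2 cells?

You could conclude that LPCoLN enters HEp-2 cells and, under these conditions, typically grows within a single rounded inclusion beside the nucleus by 48 hours.

An inclusion large enough to show a clear shape contains many bacteria. At low multiplicity, most infected cells began with just one, so the bacteria must have multiplied, and the green signal shows that they made protein while doing so. The untransformed cultures establish how much of the signal could be autofluorescence, imaging unfixed avoids distortion by fixatives, and three runs show that the pattern is repeatable.

Could the vector and its fusion protein burden the bacteria enough to misrepresent the wild type? Several copies of a 10 kb plasmid add roughly a few percent to a genome of about 1.2 Mb, and LPCoLN naturally carries a plasmid anyway. A modest cost from that and from making the reporter might leave inclusions slightly smaller at a given hour. It would be very unlikely to change their number, outline or position, which depend mainly on how many bacteria enter, on inclusion membrane proteins and on transport along host microtubules towards the centrosome. Severe stress would tend to give stunted inclusions with swollen bacteria, whereas a rounded inclusion next to the nucleus is the ordinary chlamydial pattern.

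The green inclusions are therefore a fair picture of how this isolate grows in cycloheximide-treated HEp-2 cells.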